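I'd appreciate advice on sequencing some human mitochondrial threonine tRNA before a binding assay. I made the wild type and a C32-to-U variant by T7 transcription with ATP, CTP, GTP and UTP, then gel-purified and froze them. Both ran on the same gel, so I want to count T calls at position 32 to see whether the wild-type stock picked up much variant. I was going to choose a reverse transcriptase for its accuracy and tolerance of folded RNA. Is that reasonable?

Your RNA was made from four ordinary nucleotides and has never met a methyltransferase, so C32 is unmodified. Choosing on accuracy and tolerance of structure is right.

In this tRNA isolated from cells, position 32 usually carries m³C, which can itself produce C-to-T calls. General fidelity is then a poor guide to enzyme behavior. ProtoScript II, for example, copies normal bases reasonably accurately yet misincorporates heavily as it passes m³C. Your transcripts contain nothing to cause that effect.

Go ahead with an accurate, thermostable reverse transcriptase under the supplier's conditions. Heat the RNA with the primer to help it anneal, and prepare the two libraries separately. Remove template DNA with DNase and include a control without reverse transcriptase.

In the wild-type library, divide T calls at position 32 by coverage. Compare that fraction with the C-to-T background at other cytidines, or preferably at the same position in a separately purified wild-type transcript. A clear excess estimates the share of variant RNA. A value at background means there is no detectable carryover.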